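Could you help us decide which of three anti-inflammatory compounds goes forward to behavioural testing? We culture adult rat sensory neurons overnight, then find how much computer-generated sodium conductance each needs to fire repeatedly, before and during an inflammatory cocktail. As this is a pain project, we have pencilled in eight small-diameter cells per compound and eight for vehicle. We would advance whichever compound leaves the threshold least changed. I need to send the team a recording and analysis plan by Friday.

That design could advance an inactive compound, because the threshold of small neurons barely moves even with vehicle. They already sit near the tipping point for repetitive firing, so your ranking would mostly reflect noise. Medium–large neurons start further away and lose roughly half their threshold or more, giving a drug something to prevent.

1. Record from somata above 30 µm that fire transiently and become repetitive with added conductance. Budget for some that destabilise the clamp before converting. Keep any small cells in a separate analysis.
2. Fix the temperature and the virtual channel kinetics, for example NaV1.3-like. Return the membrane to −65 mV in each condition, since the cocktail depolarises it.
3. Locate rheobase to within 50 pA with two-second steps. Increase the conductance, finding rheobase again as you go, until a rheobasic step gives more than three spikes. Divide that conductance by capacitance to obtain g*.
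4. Repeat the search in the same cell during the cocktail, at its new rheobase. If it fires repetitively unaided, enter zero and retain it.
5. Compute Δ = g*(before) − g*(during) and compare each compound with vehicle, with baseline as a covariate. Log ratios cannot handle the zeros. Estimate the fraction blocked as f = 1 − Δ(compound)/Δ(vehicle), using the adjusted means.
6. Allow about 16 × (SD/(fΔ))² cells per group for 80% power at the 5% level. With planning values of 0.18 nS/pF for the vehicle shift and 0.09 for its standard deviation, detecting half block takes 16 cells. Separating two active compounds will usually take more.

Those planning values are thinly supported, so begin with a vehicle pilot and a drift check without cocktail. Judge the pilot on g*, as rheobase and input resistance may hardly change. Finally, if a compound's target exists only in small neurons, test it there with many more cells or another readout.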